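## The untreated mutant can act locked already

A helicase with two nearby cysteines engineered for crosslinking can behave as locked in its active state without any crosslinker. It drives DNA amplification in routine 10 mM dithiothreitol (DTT), and inhibition takes more than roughly 50 mM. Using it as your unlocked baseline can therefore hide the effect of locking. Assume it is at least partly locked, and titrate DTT beside a chemically crosslinked sample.

## Why it happens

The engineered cysteines spontaneously form a disulfide that holds the helicase in its active conformation. High DTT breaks this bond, so it inhibits untreated enzyme while largely sparing bismaleimide-crosslinked enzyme. If a fraction f is already locked, activities add linearly and both locks work equally well, apparent activation cannot exceed 1/f. A half-locked baseline then shows at most a twofold effect.

On short duplexes with a 3′ single-stranded tail, expect the untreated mutant to unwind strongly at a few hundred nanomolar, and wild type weakly. This isn't a like-for-like comparison, because other substitutions and batch variation could contribute. For long or blunt DNA, add single-stranded DNA binding protein.

## Setting the baseline

Prepare the crosslinked reference by reducing the protein, removing the reductant and immediately adding bismaleimide.

If you need an unlocked baseline, assay untreated and crosslinked aliquots of one preparation at the same limiting concentration in 0, 10, 50 and 100 mM fresh DTT. Use the dose that most inhibits the untreated sample while sparing the crosslinked one; if no dose separates them, try a single-cysteine variant as the baseline.

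For pretreatment, first try 100 mM DTT at pH 8 for 30–60 minutes at room temperature. Keep your chosen dose in both samples during the assay, since disulfides can reform. Before calling a sample fully reduced, acid-quench it, alkylate under denaturing conditions, and use mass spectrometry or a nonreducing gel with oxidized and reduced standards.

## How far it holds

This holds for Geobacillus stearothermophilus PcrA variants carrying N187C and L409C, at positions about 4 Å apart in the closed, active conformation. The 50 mM threshold applies to amplification near 65 °C, which depends on more than unwinding, so check before relying on it in other assays, temperatures or proteins. The untreated mutant remains a valid baseline when its cysteines stay reduced in your assay buffer.

By default, treat the untreated mutant as at least partly locked, and set your baseline by titrating DTT alongside the crosslinked reference.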